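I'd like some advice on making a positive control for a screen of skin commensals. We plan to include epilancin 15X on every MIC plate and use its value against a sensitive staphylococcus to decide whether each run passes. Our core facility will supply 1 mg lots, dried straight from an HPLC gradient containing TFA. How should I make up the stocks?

Exchange the salt first. Dissolved directly in water, that powder will look much less potent, probably owing to leftover trifluoroacetate.

Dissolve each 1 mg lot in about 3 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight. Do this at least three times, avoiding much stronger acid, which can damage the peptide. Then add sterile water, confirm the intact mass and measure the concentration, since some peptide will be lost and the salt mass will differ.

Prepare every lot identically, and base your pass range on exchanged material.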